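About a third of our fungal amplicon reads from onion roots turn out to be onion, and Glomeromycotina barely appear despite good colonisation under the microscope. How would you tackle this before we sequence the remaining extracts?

I would switch to primers that target the 18S gene of arbuscular mycorrhizal fungi, and test them on a few extracts first. Assuming you used general ITS primers, the missing Glomeromycotina are the bigger problem. Several common primers mismatch them, and other fungi amplify more readily, so they can be scarce even in well-colonised roots. Losing a third of the reads to onion is tolerable, and removing those would raise your fungal yield by only half.

First spend an hour on the existing data. Search the abundant unassigned sequences against a full eukaryote database, and check that length filtering or failed read merging hasn't discarded the fungi you want. If they turn up there, you may only need to reanalyse.

Otherwise, my first choice is WANDA with AML2, sequenced as 2 × 300 bp and classified against MaarjAM. AMV4.5NF with AMDGR gives a shorter product that merges more easily, but it picks up other fungi and underrepresents some families. If you need finer species resolution, the Krüger primers spanning SSU, ITS and LSU are better, though they require nested PCR and long reads.

Pilot about eight extracts covering your range of colonisation, with an extraction blank and a known mycorrhizal positive. Try each neat and diluted tenfold, at about 30 to 35 cycles. Better amplification after dilution points to inhibitors, while a working positive with failed samples suggests too little fungal DNA or poor lysis. For weak samples, use a first round with AML1 and AML2, accepting some extra bias and treating all samples alike. Sequence the pilot, because these primers can also amplify plant DNA and a clean band proves little.

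If you also want the wider fungal community, keep ITS as a separate library and simply sequence deeper. A PNA blocker against onion is worthwhile only for a large project. Should fine root endophytes make up much of your colonisation, add Mucoromycotina primers, as the usual mycorrhizal sets largely miss them.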